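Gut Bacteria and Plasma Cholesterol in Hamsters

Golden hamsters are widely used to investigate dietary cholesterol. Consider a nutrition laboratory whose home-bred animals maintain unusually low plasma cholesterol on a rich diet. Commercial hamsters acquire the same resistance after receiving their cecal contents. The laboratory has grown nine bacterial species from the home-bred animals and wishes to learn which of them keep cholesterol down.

Commercial animals may respond to the transplant yet ignore its active member given alone, because they lack companion species. Germ-free hosts share that weakness. Instead, eliminate resistance in home-bred hamsters with an antibiotic that spares part of their microbiota, withdraw it, and return one species to each group. Measure how far cholesterol falls from the antibiotic-only level toward the untreated level, using home-bred animals for both controls.

The approach derives from limited mouse work, so first establish that resistance stays absent after withdrawal. Choose the drug with veterinary advice, since many antibiotics cause fatal enteritis in hamsters.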